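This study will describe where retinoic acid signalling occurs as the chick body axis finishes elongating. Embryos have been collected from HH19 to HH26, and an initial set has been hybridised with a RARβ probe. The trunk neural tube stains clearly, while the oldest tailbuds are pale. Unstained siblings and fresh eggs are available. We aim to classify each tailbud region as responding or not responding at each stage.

Tailbud activity will be scored from Crabp2 in situ hybridisation, because RARβ stains weakly there despite active signalling. Crabp2 carries different response elements (DR1/DR2 rather than DR5). Trunk staining shows that a probe works but does not establish sensitivity in the tailbud.

To validate Crabp2 locally, we will culture matched HH19-22 tailbuds for 24 hours with RAR and RXR antagonists (5 µM) or vehicle, then develop the stains together. We will accept it as a qualitative readout only where blockade reduces staining. Pale regions will not be declared inactive on staining alone.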